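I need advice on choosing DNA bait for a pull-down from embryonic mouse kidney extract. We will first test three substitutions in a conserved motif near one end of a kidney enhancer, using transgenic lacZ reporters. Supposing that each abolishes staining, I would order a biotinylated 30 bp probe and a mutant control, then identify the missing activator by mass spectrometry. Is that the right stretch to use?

First test a truncation past the motif beside your full-length reporters, since substitutions can silence enhancers that function without the region. Should staining survive, I would favor interference from the mutated patch, which might leave you no activator to catch. Follow up by inverting the segment with and without a substitution, and mutating neighbors separately and with it. Staining restored by a neighboring mutation would swing me toward an activator opposing a repressor, and bait covering both sites. Only native editing could show long-range dispensability. Order your present probe if truncation also reduces staining.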